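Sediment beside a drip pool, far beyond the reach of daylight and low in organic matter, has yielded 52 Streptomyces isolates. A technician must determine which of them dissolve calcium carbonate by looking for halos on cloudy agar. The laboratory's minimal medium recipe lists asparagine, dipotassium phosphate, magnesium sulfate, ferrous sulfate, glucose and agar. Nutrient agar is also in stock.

Leave the glucose out of the primary minimal plate, and run a glucose version beside it.

**Question 1. How is this pair set up?**

Both receive 2 g/l CaCO₃, and only the second receives 5 g/l glucose. The technician spots all 52 isolates on each, adds uninoculated controls, and assesses growth and halos independently after four weeks at 28°C. Isolates clearing either plate give a minimum tally of dissolvers.

**Question 2. Why not follow the recipe as written, or use dilute nutrient agar as the sugar-free plate?**

Glucose in minimal medium can prevent halos, so the written recipe might reveal fewer than half of the dissolvers. Dilute nutrient agar behaves the other way round. Without sugar it tends to stay cloudy, probably because amino acid breakdown releases ammonia.

**Question 3. Can the technician assume that glucose inhibits these particular isolates?**

No, because the supporting evidence is sparse and a few strains may need sugar. If clearly more isolates clear only the sugar-free plate than only the glucose plate, suppression predominates in this collection.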